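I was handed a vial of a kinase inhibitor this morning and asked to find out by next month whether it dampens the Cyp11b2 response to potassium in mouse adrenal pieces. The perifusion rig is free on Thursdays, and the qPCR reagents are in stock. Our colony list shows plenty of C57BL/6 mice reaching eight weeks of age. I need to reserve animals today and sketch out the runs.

I must reserve females. Their fragments should roughly double Cyp11b2 after 90 minutes at 5 mM K+, up from 3 mM. If I take whichever cages are spare and get males, I can expect flat vehicle controls and no way to judge the inhibitor. Mixing sexes could halve my window.

I'll book six each for vehicle, inhibitor and 10 nM tacrolimus, my control for full blockade. They'll get chow with under 0.02% potassium overnight. That may be dispensable, but it hasn't been tested separately, so I'm keeping it.

Each mouse supplies one quartered gland for stimulation and one held at 3 mM. After 30 minutes of equilibration and 60 of pretreatment, I'll raise potassium with the drug still flowing. My comparison between groups will use ΔΔCt, the stimulated gland's normalized Ct minus its partner's.

Since support for the sex difference is modest, the first Thursday goes to a vehicle pilot. I want to see a shift of around one cycle in our own females before I open that vial.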